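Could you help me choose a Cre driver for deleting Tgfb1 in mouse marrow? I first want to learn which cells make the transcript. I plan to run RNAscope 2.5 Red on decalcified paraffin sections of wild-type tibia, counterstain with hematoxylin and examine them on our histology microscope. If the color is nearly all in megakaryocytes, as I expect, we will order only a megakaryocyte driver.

Hold the order until you have seen those slides in fluorescence. Brightfield can make Tgfb1 look almost exclusive to megakaryocytes, yet the red deposit is fluorescent, and a TRITC/Cy3 filter reveals signal in most marrow cells on the same section.

Add a matched dapB negative-probe section to your run. Photograph each field in brightfield to identify cells, then in fluorescence, exposing for faint dots. Image dapB identically and accept only signal above its background. Before calling anything undetected, confirm RNA preservation with a positive-control probe. Choose your drivers from that fluorescence map.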